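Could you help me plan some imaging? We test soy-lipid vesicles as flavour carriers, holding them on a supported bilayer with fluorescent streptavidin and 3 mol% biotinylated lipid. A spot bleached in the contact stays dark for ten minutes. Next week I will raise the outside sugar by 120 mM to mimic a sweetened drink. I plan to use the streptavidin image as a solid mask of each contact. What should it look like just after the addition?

Expect dark holes, so let your mask have gaps. Bleaching tests only thermal motion. The sugar draws water into blisters between the membranes, and these stretch the bonds, driving them aside intact far harder than diffusion does. Your crowded layer should give small, nearly linker-free holes near the edge.

Image lipid and streptavidin separately from the first seconds, and match holes to membrane domes. Then sum background-subtracted streptavidin intensity over the adhered area. A steady total supports displacement, while loss beyond photobleaching suggests breakage. Evidence for this conservation is limited, so check several vesicles.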